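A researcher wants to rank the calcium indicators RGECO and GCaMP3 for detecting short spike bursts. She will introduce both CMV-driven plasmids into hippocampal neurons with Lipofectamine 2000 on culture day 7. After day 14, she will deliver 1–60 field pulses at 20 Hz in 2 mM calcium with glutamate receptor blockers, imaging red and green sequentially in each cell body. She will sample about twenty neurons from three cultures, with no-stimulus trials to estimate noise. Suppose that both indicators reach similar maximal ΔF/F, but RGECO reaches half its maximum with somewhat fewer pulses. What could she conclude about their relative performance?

Both indicators are calmodulin-based calcium buffers, and here they share a cytoplasm, so each could blunt the transient that the other reports. To change the ranking, however, this would have to disadvantage one selectively. Both are soluble proteins sampling the same free calcium in the same cell body, and each responds according to its own affinity and kinetics. Extra buffering may make the transient smaller and slower, increasing the pulses needed by both, but it is unlikely to reverse their order. Coexpression actually strengthens the comparison, because differences between neurons in excitability, calcium entry and buffering are shared within each pair of measurements.

She can conclude that the indicators have a similar response range under these conditions, and that RGECO is somewhat more sensitive to short bursts. With similar maxima, reaching half-maximum sooner means that RGECO gives a larger ΔF/F for bursts around that length. The receptor blockers suppress recurrent excitation, so pulse number is a reasonable proxy for spike number with suprathreshold stimulation.

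She should report the paired difference in pulses to half-maximum and show that it holds across the three cultures. To express this as detection performance, she can divide each response to the shortest trains, such as one to five pulses, by that channel's noise in the no-stimulus trials. If noise is comparable, RGECO ranks modestly ahead, with GCaMP3 performing about as well for long trains.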